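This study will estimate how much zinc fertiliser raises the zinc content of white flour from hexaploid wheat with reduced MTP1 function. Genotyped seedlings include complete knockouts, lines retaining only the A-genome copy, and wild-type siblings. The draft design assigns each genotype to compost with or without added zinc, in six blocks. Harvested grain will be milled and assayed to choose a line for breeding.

The usual analysis would fit genotype, fertiliser and their interaction, but the knockouts would probably supply no flour in either treatment. Without zinc retention in their nodes, even untreated compost sterilises both floral sexes. Neither extra blocks nor soil containing half the zinc will provide grain.

We will therefore proceed as follows.

1. We will wash knockout and wild-type seedling roots completely clean and replant in 1:1 sand and perlite by volume.
2. Baseline plants will receive an otherwise complete feed containing 0.005 µM ZnSO₄, at pH 5.8, three times a week through maturity.
3. We will pilot higher doses, scoring iodine-stained pollen and grain set. The fertility threshold is unknown, and support for the rescue is limited to one cultivar.
4. We will model flour zinc by genotype, dose, their interaction and block, using doses that permit grain. Sterility will be reported separately and never entered as zero zinc.

Partial mutants will stay in the compost comparison with their own controls, where enrichment is expected only with added zinc.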